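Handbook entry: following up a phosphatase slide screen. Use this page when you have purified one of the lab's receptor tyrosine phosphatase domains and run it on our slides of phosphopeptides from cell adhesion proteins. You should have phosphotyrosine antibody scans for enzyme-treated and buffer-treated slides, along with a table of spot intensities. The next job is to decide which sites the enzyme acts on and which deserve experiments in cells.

1. Score well-stained spots as 1 − (treated/buffer). This only nominates candidates, because adhering protein and contaminants also reduce staining.
2. Run the catalytic mutant at equal concentration to expose losses that need no catalysis. Follow up shared hits, since cysteine mutants may trap substrates.
3. Add 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. Both should preserve staining, but both can also prevent binding, so continue regardless.
4. Stain a treated slide with anti-enzyme antibody to reveal protein left on hit spots.
5. Before phosphotyrosine staining, soak enzyme and buffer slides in 6 M urea and then 3 M urea, 20 minutes apiece, and wash with water. Recovery means the epitope was covered, while lasting loss points to chemical change.
6. Never omit the solution test, which alone shows product. Assay top hits, a random non-hit and a known substrate, stopping timed aliquots with 1% trifluoroacetic acid. Quantify both forms by HPLC.
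7. Fit initial rates to v = kcat[E][S]/(KM + [S]) across concentrations bracketing KM. If kcat/KM is poor beside related enzymes, let structural similarity suggest non-protein substrates, because the slide ranks only what was printed.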